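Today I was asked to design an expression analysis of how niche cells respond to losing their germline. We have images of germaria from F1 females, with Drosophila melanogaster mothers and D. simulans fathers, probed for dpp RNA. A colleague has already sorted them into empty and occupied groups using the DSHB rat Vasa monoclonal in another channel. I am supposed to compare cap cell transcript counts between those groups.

My comparison depends on those labels, and I doubt them. That monoclonal detects only the melanogaster parent's Vasa, whereas hybrids display just the simulans version until after stage 3. My "empty" group could contain plenty of germ cells, blurring any niche response.

I will repeat the staining with an anti-Vasa that I have verified on each parent's germaria, regroup by that signal, and confirm empties by the absence of alpha-spectrin-labeled spectrosomes and fusomes. Since the delay is thinly documented, I will include the monoclonal to check our cross. Only then will I compare transcripts.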